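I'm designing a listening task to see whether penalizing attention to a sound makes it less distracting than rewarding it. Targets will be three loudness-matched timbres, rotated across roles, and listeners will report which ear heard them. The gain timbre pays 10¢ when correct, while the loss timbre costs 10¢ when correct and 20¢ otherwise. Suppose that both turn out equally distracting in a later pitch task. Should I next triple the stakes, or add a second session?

One timbre might be naturally more intrusive, but your rotation rules that out as an explanation.

Both of your options preserve a contingency in which success halves a penalty. Relief from a cost can train a behavior much as a payment does, and more of that training should only teach the same thing more thoroughly. Your listeners come out 10¢ ahead by picking out either timbre, and after tripling they would come out 30¢ ahead for either. In visual search, such schedules yield similar capture by gain and loss colors, probably for this reason. I can only suspect the same in hearing, but you could end up deciding that rewards and penalties act alike after comparing two rewards.

I would change which response gets charged. Let wrong and late answers score nothing for any timbre. Charge 10¢ for eight in ten correct loss responses, and award 10¢ for the other two, in random order. Invert this for gain, and keep the third timbre unpaid. If relative reward is responsible, distraction by the loss timbre should fall toward the neutral level while gain distraction remains.

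It sounds like an invitation to sit out the loss trials, yet with colors most responding continues. Give a $10 balance, mention only that it can rise or fall, and pilot your deadline to see whether listeners also persist. Play whichever timbre has been answered correctly least often, so that weaker distraction can't be blamed on fewer successes. Lastly, ask listeners to account for their balance. If those who mention timbre are especially distracted by the loss sound, suspect that they were recognizing it and keeping their hands still.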